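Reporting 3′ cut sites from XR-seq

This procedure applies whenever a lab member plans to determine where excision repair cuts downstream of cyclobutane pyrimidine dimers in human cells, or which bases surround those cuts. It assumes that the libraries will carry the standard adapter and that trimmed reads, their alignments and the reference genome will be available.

1. Look up the three genomic bases following each read's 3′ end, on its own strand. After short reads, these match the 3′ adapter's start far too often, probably through mispriming and trimming, and can mimic a nuclease preference.
2. Remove every read with a three-base match. Size selection won't do, because affected and genuine lengths overlap.
3. Remove matching background sites, because step 2 also discards coincidental matches.
4. Regard residual adapter-like motifs with suspicion, since the cleanup is partial, and report cut sites from the filtered file.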